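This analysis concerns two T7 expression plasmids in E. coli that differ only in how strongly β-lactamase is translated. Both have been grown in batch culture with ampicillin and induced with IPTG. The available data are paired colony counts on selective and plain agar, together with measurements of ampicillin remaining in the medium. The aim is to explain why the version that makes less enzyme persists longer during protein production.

Lowering β-lactamase both preserves ampicillin and reduces the cost of carrying the plasmid. The existing cultures cannot separate these effects, so the primary analysis requires new cultures without antibiotic.

Each construct will be grown in replicate with and without ampicillin, both induced and uninduced. Samples will be taken at induction, every two hours during production, and overnight. Retention will be selective colonies divided by plain-agar colonies, using a plate concentration that kills the host and fully recovers both carriers.

At each time, we will calculate the gain as new retention minus original retention. Similar gains with and without ampicillin will be reported as independent of selection. A gain that shrinks without ampicillin will support a role for selection. We expect similar gains, because the drug usually stops being inhibitory before most production occurs. We will check this against measured time above the host's minimum inhibitory concentration, without extrapolating from half-life.

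Reduced marker burden will be the leading hypothesis, although this design cannot prove it. Drug stability will be reported separately.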